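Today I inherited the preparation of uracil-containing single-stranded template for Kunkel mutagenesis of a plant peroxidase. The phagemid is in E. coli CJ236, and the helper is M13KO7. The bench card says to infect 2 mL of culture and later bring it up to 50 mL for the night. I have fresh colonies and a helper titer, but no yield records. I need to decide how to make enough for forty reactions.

I should find out whether growth after infection really adds product. In DH12S with M13KO7, ssDNA yield reflects the initial number of infected cells. Infection around OD600 0.6 beats 0.05–0.1 several-fold, additional helper is no remedy, and expanding infected cultures can abolish production. However, findings differ between labs, and other strains are routinely diluted successfully, so CJ236 needs its own check.

I will infect small cultures at OD600 0.1 and 0.6, calculating pfu as 3 × OD600 × 8 × 10⁸ × mL. After two hours, I will dilute part of each 25-fold, as the card does, and leave the remainder alone. All four will shake overnight with kanamycin.

Then I will collect particles from 1 mL of each, digest them for an hour at 42 °C in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K, and compare phagemid bands on 0.7% agarose. If the dense, undiluted culture wins, I will infect at full volume. If the card's version does equally well, I will keep it.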